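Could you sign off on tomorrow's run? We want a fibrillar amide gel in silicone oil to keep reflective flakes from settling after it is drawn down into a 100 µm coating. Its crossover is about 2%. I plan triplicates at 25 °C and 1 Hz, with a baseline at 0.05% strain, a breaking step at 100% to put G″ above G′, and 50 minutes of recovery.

Your breaking step is chosen by what makes the material flow, without reference to what the process will do to it. Damage can keep growing long after flow begins, so recovery from the early part of that range can flatter a material destined for the far end.

In a 100 µm coating, 100% strain amounts to a sideways movement of only 100 µm, and your blade will go much farther. The rheometer will probably leave a network that can knit together, while the blade may leave fragments that cannot. You could get three reassuring curves for a coating in which the flakes sink.

Please extend the run first. These gels can heal almost entirely after flowing at fifty times their crossover and still be lastingly weakened by several hundred percent, so G″ above G′ doesn't mean fully broken. Add fresh samples at 700%, and give both sets three or four cycles of 10 minutes' breaking and 50 minutes' recovery at 0.05%. Divide by the first baseline throughout, recheck poor recovery at another gap, and lean on the 700% value when deciding whether the coating will hold its flakes.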